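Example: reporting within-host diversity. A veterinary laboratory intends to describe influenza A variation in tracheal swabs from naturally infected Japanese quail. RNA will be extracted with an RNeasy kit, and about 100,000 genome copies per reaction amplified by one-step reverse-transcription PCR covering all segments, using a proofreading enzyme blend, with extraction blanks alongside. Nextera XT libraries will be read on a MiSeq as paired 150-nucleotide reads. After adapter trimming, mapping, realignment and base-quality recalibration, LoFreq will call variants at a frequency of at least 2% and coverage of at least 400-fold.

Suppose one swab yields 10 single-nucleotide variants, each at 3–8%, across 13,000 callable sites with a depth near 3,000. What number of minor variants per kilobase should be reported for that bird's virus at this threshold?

We have 10 variants over 13 kilobases of callable sequence, so the division is easy. What needs checking is whether the numerator is real and whether the denominator had a fair chance to yield calls.

LoFreq compares the observed mismatches with what base qualities predict. Our reads differ from that error model in one important way: they have also passed through reverse transcription and PCR, whose mistakes can be read as high-quality bases. Those errors do not cancel, and extraction blanks cannot measure them, so let's size them directly.

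Reverse transcriptase makes roughly one error per 10,000 to 100,000 bases. With 100,000 input genomes, even if only 1% were successfully copied, an error in one founding molecule would represent about 0.1% of the product. Reaching 3% would take around 30 identical errors at that site, or a bottleneck of only a few dozen templates. Proofreading PCR adds a background that is typically well below 0.1% per site. Sequencing errors, at roughly 0.1% to a few tenths of a percent after processing, give perhaps 3 to 10 mismatches at a depth of 3,000. Our variants have about 90 to 240 supporting reads. An occasional context-specific artifact is possible, but strand and read-position checks usually expose those, and nothing here suggests that they account for these calls.

Could we be missing variants through uneven depth? At 3,000-fold, the 2% cutoff corresponds to 60 reads, while a 3% variant gives 90 with a sampling spread of about 9. Only variants very near the threshold will be hit or miss, and using callable sites already excludes poorly covered sequence.

We should report 10 divided by 13, or about 0.77 minor variants per kilobase, specifying a frequency of at least 2%, coverage of at least 400-fold and 13,000 callable sites.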